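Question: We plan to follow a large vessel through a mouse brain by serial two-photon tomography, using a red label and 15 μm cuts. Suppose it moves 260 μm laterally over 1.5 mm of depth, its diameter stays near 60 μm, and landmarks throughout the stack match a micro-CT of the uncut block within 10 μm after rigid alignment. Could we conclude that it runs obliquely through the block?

Best answer: A gradual sideways progression through serial images can come from the imaging itself. Small shifts, probably imposed by the blade, can accumulate to a few hundred microns and pass for anatomy. For that explanation to hold, though, the stack must be sheared relative to the intact specimen.

Your CT comparison tests exactly this. It records the block before any cutting, and rigid alignment can only rotate and translate, so it cannot absorb a shear. Agreement within 10 μm throughout the volume leaves no room for distortion approaching 260 μm.

So yes, on that result the vessel is oblique. Fit its centreline in the stack as it stands, and report arctan(260/1500), or about 10° from the block's depth axis.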